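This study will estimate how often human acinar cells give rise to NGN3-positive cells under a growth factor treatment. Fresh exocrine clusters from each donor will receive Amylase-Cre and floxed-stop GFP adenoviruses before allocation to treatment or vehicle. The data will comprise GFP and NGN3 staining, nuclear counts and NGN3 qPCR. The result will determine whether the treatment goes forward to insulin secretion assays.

**Labelling.** All clusters will be transduced overnight at 4°C in serum-free medium, at a multiplicity of infection of 100 per virus, then washed and cultured at 37°C with 5% serum. Conventional warm exposure lets the amylase promoter weaken during delivery, leaving more acinar descendants unmarked and rare conversions harder to detect. Chilling maintains the differentiated state throughout a long exposure.

**Primary outcome.** After at least five warm days, we will divide the number of cells positive for both GFP and NGN3 by the number positive for GFP. Treatment and vehicle will be compared within donors. GFP-negative cells will be classed as of unknown origin, because most acinar cells will remain unlabelled.

**Controls.** Every arm will have identical cold exposure, since several cold days can themselves raise NGN3 transcripts severalfold. Reporter-only cultures will measure background, and early staining will assess acinar specificity.

**Verification.** Evidence for this labelling procedure is thin. We will therefore compare GFP-positive cells per nucleus with an aliquot from the same donor transduced warm overnight, which will be excluded from the primary outcome.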